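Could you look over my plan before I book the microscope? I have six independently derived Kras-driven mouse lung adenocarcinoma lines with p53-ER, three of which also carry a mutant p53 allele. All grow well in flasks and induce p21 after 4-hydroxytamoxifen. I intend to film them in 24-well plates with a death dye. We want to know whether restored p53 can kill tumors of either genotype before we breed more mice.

Move the main death assay into 3D Matrigel and keep your plates as the comparison. On plastic, both genotypes could appear only to arrest even if p53 would kill cells in the tumors.

1. Seed about 5,000 cells per coverslip chamber in cold 3:2 Matrigel and medium. Set at 37°C, overlay with medium, and wait 48 hours.
2. Give both formats 100 nM 4-hydroxytamoxifen or vehicle, renewed daily. Include cells without the fusion.
3. At 72 hours, image undisturbed gels with calcein AM and ethidium homodimer through several planes. Divide dead cells by total cells.
4. Stain fixed sister gels for cleaved caspase-3, and pulse other wells with EdU. Take the same readouts from the plates.

Judge each line against its own vehicle in the same format. Apoptosis requires both death readouts to increase, and arrest may well accompany it. Discount death found only deep inside large colonies.

The format effect rests on one mouse system and isn't seen consistently across labs, so verify it in your lines. Follow up with tumor TUNEL and Ki67 when you can.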